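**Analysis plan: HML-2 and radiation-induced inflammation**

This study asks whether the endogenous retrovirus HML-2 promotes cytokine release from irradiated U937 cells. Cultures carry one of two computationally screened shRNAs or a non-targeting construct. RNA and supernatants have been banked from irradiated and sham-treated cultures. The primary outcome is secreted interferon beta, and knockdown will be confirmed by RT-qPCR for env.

Retroviral RNA levels reflect both hairpin activity and ongoing transcription, which interferon and NF-κB can stimulate. Since retroviral double-stranded RNA activates those pathways, depleting HML-2 might also depress families with no hairpin match. An env assay alone would miss this. Evidence is preliminary, so we will measure the extent of knockdown before interpreting cytokines.

**Panel.** We will choose five other expressed or radiation-inducible families, including distant ones. Primers will bind the least variable regions of clustered copies and must not amplify HML-2. The first validation plate will include this panel, env and controls lacking reverse transcriptase.

**Estimation.** For each hairpin and treatment, we will calculate 2^(−ΔΔCt) against reference genes and the non-targeting construct. We define a meaningful loss for this study as 25%, so a family counts as spared only if its lower 95% confidence limit exceeds 0.75.

**Interpretation.** If other families decrease, cytokine changes will be attributed to a multifamily reduction after HML-2 targeting. If all are spared, specificity will be claimed for those five only. Concordant hairpins will not be taken to exclude feedback.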